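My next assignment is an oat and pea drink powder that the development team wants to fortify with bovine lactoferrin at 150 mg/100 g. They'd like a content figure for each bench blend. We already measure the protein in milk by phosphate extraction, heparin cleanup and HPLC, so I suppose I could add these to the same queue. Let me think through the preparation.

Good performance on milk doesn't transfer automatically. Even within dairy, a lone pH 8 extraction overlooks about half the lactoferrin spiked into some partially hydrolysed formulas, with outcomes varying from lab to lab. An external calibration curve would never reveal such a loss. That behaviour and its remedy are known in dairy products, so for oat and pea I must treat recovery as unknown and measure it.

I'll weigh six portions and add an extra 150 mg/100 g to three. All six get two passes of warm 200 mM phosphate, pH 8. If that preparation is adequate, the spiked set will read 135–165 mg/100 g higher, which is 90–110% recovery, and I'll adopt it.

For a smaller rise, the first thing to try is 200 mM phosphate at pH 6.0 plus 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20. Since I'd be carrying it over to a plant food, I'll repeat the six portions in it and use it for the blends once the rise lands in that same window.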